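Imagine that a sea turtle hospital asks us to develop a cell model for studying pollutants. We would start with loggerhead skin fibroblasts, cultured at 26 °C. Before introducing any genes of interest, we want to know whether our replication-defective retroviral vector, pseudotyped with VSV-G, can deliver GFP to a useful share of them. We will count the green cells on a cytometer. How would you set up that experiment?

Most of you would add the vector and return the dish to its usual shelf, reasoning that this spares the cells any heat stress. You would see few green cells, and you might decide that the vector is no good for turtles. Yet that very vector reaches about a third of these cells if the infection takes place at 37 °C. You have two temperatures to choose, one for growing and one for infecting.

Why does warmth help? One idea, still untested, is that enzymes such as integrase need the temperature of a mammal. Faster entry into the cell is another candidate. Happily, the procedure works without our settling that.

Here is what you do. First, plate the cells at 26 °C with room to divide. Second, prepare two groups of wells that will get no vector, one to travel with the infected cells and one to remain cool. Third, at biosafety level 2, add the vector and incubate at 37 °C for 12 to 20 hours. Underline that step, because it makes the difference. Fourth, put on fresh medium and bring the cells back to 26 °C. We have no grounds for treating 37 °C as a permanent home. Fifth, watch your two control groups to see whether the warmed cells pick up their growth again. Finally, after about a week, measure the green fraction among live cells, using the controls to set the background.

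Would you do this for any animal? With another reptile, you would first compare its growth temperature, 30 °C and 37 °C. With a salmon line, which dies in such warmth, you would stay within its growth range. For our loggerhead cells, though, no preliminary comparison is needed. Give them one night with the vector at 37 °C, and grow them at 26 °C.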